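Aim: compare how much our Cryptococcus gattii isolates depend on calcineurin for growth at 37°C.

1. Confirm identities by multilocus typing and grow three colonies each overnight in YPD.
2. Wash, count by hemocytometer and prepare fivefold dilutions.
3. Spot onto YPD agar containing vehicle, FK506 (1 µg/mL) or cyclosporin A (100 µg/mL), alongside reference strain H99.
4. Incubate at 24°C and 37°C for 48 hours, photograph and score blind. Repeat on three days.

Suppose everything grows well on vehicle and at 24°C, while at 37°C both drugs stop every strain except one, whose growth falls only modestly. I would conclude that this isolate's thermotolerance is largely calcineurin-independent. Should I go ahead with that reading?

The proposed reading depends on the drugs having actually switched off calcineurin in the exceptional isolate.

Several alternatives are already controlled. Good growth on vehicle at 37°C excludes ordinary heat sensitivity, and growth at 24°C argues against general drug toxicity. Inhibition of H99 and the other isolates shows that the plates contain active drug. Counted dilutions make an inoculum artefact unlikely, while rare resistant mutants would give scattered colonies rather than reproducible growth across the series.

Using two inhibitors also helps. FK506 acts through FKBP12 and cyclosporin A through cyclophilin A, so losing one binding protein would not explain tolerance of both. However, both drugs must accumulate inside the cell, and both complexes bind overlapping surfaces of calcineurin. Reduced entry, greater efflux, more abundant calcineurin or an altered binding surface could therefore blunt both together. The sensitive strains cannot show that inhibition was complete in a different genetic background.

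An isolate needing only a little residual calcineurin activity would also grow on these plates, even if it could not survive at 37°C without the enzyme. The modest reduction fits partial inhibition as readily as partial independence. Because calcineurin is a deeply conserved requirement for high-temperature growth in Cryptococcus, incomplete inhibition is at least as plausible as a true bypass. Higher doses might be informative, but solubility limits and off-target effects would leave continued growth ambiguous.

The risk of mistaking drug tolerance for pathway independence is too high to accept the reading. For now, describe the isolate as less sensitive to calcineurin inhibitors at 37°C. The one addition needed is to delete the catalytic subunit gene CNA1 in that isolate and compare the mutant with its parent and a complemented strain at both temperatures. Continued growth at 37°C would support independence, whereas failure, which seems more likely, would show that calcineurin is still required.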